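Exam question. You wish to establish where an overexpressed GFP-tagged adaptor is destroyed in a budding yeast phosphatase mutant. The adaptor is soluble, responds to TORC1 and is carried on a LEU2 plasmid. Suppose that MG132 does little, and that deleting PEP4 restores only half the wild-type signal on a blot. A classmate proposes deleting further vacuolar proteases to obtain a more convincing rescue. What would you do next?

Model answer. The proposal treats the size of a knockout's effect as a measure of one function. Cellular activities support one another, however, so the effect includes everything else that fails, and the chosen function is overrated. Stripping aromatic residues from the protein TDP43, for example, blocks droplets and impairs splicing, but some of those residues support splicing independently of droplets.

Vacuolar proteases both destroy proteins and replenish amino acids. Their loss might therefore alter TORC1 signaling and withdraw the adaptor's degradation signal, although this mechanism is untested. Further deletions could strengthen that indirect effect and make a wrong assignment more persuasive.

Even full rescue would not settle the site, because pep4Δ can restore a protein that shows no sign of entering the vacuole. I would instead image wild type, both single mutants and the double mutant with CMAC, measuring vacuolar and cytoplasmic GFP cell by cell. I would calculate free GFP / (free GFP + full-length fusion), which for a vacuolar substrate should rise in the phosphatase mutant and fall without Pep4. I would also compare mobility before and after phosphatase treatment. Cytoplasmic, less phosphorylated protein would suggest that the deletion acts upstream of degradation.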